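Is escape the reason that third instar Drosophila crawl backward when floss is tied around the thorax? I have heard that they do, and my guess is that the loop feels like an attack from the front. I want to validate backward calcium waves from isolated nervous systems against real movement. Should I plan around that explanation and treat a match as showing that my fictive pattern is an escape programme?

The tie does produce backward runs, but the reason has not been established. It may provoke retreat, as you suggest, or it may interfere with feedback that normally favours going forward. Matching phases would not distinguish those possibilities or identify an escape programme.

You can use it without settling that. Untied larvae reverse less than 1% of the time, generally for a wave or two, whereas tied ones are reported to give 3–10 per bout. Tie one filament around the thorax, first checking in about ten larvae that you get three or more waves running and normal movement after removal. Allow 30 s on inverted 0.8% agarose, film for 1–2 min at 30 frames per second and track the distances between denticle bands A1–A8. Calculate phases by multitaper coherence against A7 at the dominant frequency.

Abdominal phases in these bouts are not detectably different from fictive ones, although the intact animal cycles about three times faster. Go ahead with the tie, compare A1–A7 in cycle fractions, and frame your result as a comparison with induced backward crawling.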